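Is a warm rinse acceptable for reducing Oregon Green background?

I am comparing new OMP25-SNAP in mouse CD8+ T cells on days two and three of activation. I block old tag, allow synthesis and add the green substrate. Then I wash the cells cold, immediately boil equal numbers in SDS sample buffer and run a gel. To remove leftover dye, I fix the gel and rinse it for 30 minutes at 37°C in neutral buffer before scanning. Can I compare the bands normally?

Yes. Warm rinses cause trouble when labeled T cells are still alive, because some clear the tagged protein by autophagy and appear to have made less. You boiled yours in SDS straight after washing, which ended that process. Warming the gel cannot restart it.

Keep the rinse, scan below saturation, subtract local background and normalize each band to a loading measure. Compare the two days on the same gel, using independent cultures as replicates. Your bands represent the new protein present when labeling ended.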